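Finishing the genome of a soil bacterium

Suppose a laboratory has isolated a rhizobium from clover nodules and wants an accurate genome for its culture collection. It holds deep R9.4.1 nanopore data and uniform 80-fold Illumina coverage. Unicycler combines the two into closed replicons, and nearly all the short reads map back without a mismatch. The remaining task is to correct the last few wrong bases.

The customary finish uses short reads alone, but this can leave dozens of errors, probably because short reads map ambiguously within repeats. Instead, run medaka once with the model matching the basecaller, then run up to four rounds of NextPolish with the Illumina reads. Medaka can repair those stubborn sites while introducing perhaps thousands of errors, mostly homopolymer indels. NextPolish clears these easily, often leaving only a handful overall, so never stop between the two. Because gains are uncertain across species, also finish a copy without medaka and check disagreements against both read sets.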